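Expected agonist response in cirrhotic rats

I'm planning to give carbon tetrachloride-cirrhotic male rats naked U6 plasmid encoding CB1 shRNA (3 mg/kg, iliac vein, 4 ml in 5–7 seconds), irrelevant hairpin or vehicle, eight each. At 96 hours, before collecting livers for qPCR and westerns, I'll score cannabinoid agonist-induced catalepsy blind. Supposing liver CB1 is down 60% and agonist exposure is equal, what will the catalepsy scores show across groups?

Rapid intravenous injection delivers naked plasmid by briefly raising pressure in the vena cava and pushing fluid back into the hepatic veins, where the permeable sinusoids give DNA access to liver cells. Cannabinoid catalepsy, however, depends on CB1 receptors on neurons in the brain, particularly in basal ganglia circuits. Hepatic CB1 does not drive it.

The scores could fall if the plasmid also silenced CB1 in those neurons, and U6 is not a liver-specific promoter. For that to happen, though, intact plasmid would have to cross the blood–brain barrier and enter the nuclei of a substantial share of the relevant cells. The brain does not receive the pressure-driven delivery that the liver does, and circulating naked DNA is degraded and cleared within minutes. Cirrhosis can make the barrier somewhat leakier, but that falls far short of allowing widespread neuronal uptake of a molecule weighing millions of daltons. Hairpin RNA made in the liver will not reach the brain in useful amounts either. Brain CB1 should remain essentially intact.

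With agonist exposure equal and all three groups cirrhotic, you should see clear catalepsy with similar scores in the CB1 shRNA, irrelevant hairpin and vehicle groups, differing only by ordinary variation among animals. The 60% reduction in liver CB1 should not weaken the response.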